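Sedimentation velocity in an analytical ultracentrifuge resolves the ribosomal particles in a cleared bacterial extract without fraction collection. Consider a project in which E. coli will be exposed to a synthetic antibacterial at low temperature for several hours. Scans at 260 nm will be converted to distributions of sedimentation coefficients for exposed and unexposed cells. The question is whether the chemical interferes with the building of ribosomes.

Most analysts would fit the distributions and call any new species near 40S an immature large subunit. However precise, a sedimentation coefficient cannot establish that identity. On sucrose gradients, the cell-wall inhibitor vancomycin produces a particle in the same region as true precursors. What it is remains unknown, and the evidence extends only to E. coli in one condition at 15°C, so test for it in the analytical cell as well.

Determine doubling time and minimum inhibitory concentrations at the growth temperature. Prepare parallel cultures with vehicle, a cell-wall inhibitor, a translation inhibitor and the test chemical, using equal multiples of each drug's inhibitory concentration. Harvest early and after one untreated doubling. A species shared with the cell-wall sample cannot, by its coefficient, demonstrate a specific defect at that time.

Recover candidates on preparative gradients. Measure unprocessed rRNA and protein content against vehicle fractions, and test whether labeled material matures after drug removal. Failure to mature is ambiguous, and neither test is proven to discriminate against vancomycin's particle. Report only a candidate until controls, composition, maturation and intact translation all support assembly inhibition.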